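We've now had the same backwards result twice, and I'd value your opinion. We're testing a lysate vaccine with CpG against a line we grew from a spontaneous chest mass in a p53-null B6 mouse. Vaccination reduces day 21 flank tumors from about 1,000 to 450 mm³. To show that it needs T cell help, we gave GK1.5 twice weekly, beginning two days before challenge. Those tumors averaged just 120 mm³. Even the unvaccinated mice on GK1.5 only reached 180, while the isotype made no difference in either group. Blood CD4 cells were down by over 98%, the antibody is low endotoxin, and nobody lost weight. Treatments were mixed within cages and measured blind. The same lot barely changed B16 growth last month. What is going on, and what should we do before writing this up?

Your line is probably a CD4-positive thymic lymphoma, the commonest tumor in p53-null mice, and GK1.5 is killing it directly, which would hide any lost protection. That fits both the unvaccinated result and the unaffected B16. Treg removal is a distant second.

Stain cultured cells and an untreated tumor for CD4, CD8, CD3 and Thy1, gating out host lymphocytes. If they express CD4, compare GK1.5 with isotype in Rag-deficient hosts, where suppression would exclude host T cells. If they're negative, test the Treg explanation in Foxp3-DTR mice.

The vaccine effect stands, but these experiments can't establish whether it needs help. Test that in MHC II-deficient hosts, or deplete before vaccination and challenge with a Cd4-knockout line, since depletion at challenge misses help during priming. First confirm that the knockout line still grows, responds to vaccination and is no longer slowed by GK1.5. Simply dosing earlier with the parental line is unreliable because GK1.5 lingers.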